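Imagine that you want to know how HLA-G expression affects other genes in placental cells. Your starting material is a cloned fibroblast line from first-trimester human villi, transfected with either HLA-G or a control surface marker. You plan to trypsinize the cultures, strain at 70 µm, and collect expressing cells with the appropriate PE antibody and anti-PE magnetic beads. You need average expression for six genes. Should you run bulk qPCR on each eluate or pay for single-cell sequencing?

Bulk qPCR will do the job. To see why, remember that a bulk assay measures everything a selection retains, and ask what could be retained here.

When you select for HLA-G from freshly digested first-trimester villi, you can recover multinucleated fragments of syncytiotrophoblast together with extravillous trophoblasts. Lyse that mixture and you risk crediting syncytial hormone transcripts to the extravillous cells. With such tissue, you would inspect a nuclear-stained aliquot before any bulk measurement.

Now look at what is in our flask. The cells trace back to villi, and the beads are the same, but this is a cloned fibroblast line. It contains no trophoblast, so there is no syncytiotrophoblast to shed fragments. You have no need to separate anything by size, and an average for six genes doesn't require individual cell profiles.

Here is how you proceed. Set up several independent transfections for each construct and harvest them after the same interval. Trypsinize, neutralize, strain and count the viable cells. Incubate each sample with its PE antibody in the cold, wash, add the anti-PE beads as directed, and wash once more. Apply the cells to a column in the magnet, wash through the unlabeled ones, then remove the column and flush out the retained cells. Check a little of each eluate by flow cytometry to confirm similar enrichment in both groups.

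Pellet and lyse all that remains. Purify the RNA, treat it with DNase, and make cDNA from equal inputs. Amplify your six targets, HLA-G and stable reference genes, including controls without template and without reverse transcriptase. Normalize each target to the references, and compare the HLA-G samples with the control samples, treating each transfection as one replicate. For this experiment, use the whole eluate and choose bulk qPCR.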